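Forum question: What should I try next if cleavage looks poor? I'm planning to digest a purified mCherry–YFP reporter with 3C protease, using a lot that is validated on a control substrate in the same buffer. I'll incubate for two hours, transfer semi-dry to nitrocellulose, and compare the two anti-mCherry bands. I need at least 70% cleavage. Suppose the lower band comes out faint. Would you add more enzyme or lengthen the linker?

Best answer: Dead enzyme would be most people's first guess, but your lot works in that buffer. Before altering the reaction, notice that you would be judging it by the brightness of one molecule against a different one. A weak signal can mean that little is present, or that little of what is present gets detected. Sharp bands and a linear exposure cannot separate these, since losing a constant proportion preserves both.

In your case the faint band would be free mCherry, which can show up far more weakly than the fusion it came from. Poor transfer is a candidate explanation, though nobody should call it established. You might spend weeks recloning a reporter that already meets your target.

I'd try another measurement next. The evidence is narrow, but a faint anti-mCherry product band is compatible with cleavage of half the protein or more. Load equal amounts of digest and mock reaction, and calculate 1 − U(digest)/U(mock), where U is the uncleaved band. This compares the fusion with itself, although it also counts nonspecific degradation. If the fusion loses much more signal than the product gains, suspect under-detection. Probe a duplicate with anti-GFP for an estimate from the YFP side, and check FRET loss in solution between uncut and fully cut controls. Change the enzyme dose or linker only if those measurements also fall short of 70%.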